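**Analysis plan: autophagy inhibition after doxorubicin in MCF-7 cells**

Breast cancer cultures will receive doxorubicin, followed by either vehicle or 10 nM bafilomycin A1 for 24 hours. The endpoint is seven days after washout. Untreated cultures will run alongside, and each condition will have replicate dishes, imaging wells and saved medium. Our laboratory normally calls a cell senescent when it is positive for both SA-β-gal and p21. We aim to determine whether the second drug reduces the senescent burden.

The conventional analysis would compare double-positive percentages between arms. We will not use it, because a bafilomycin pulse can almost eliminate SA-β-gal staining a week later, probably through lasting lysosomal disruption. Cells that remain large and arrested would fail the double-positive rule and appear to have been cleared. No outcome definition will therefore require SA-β-gal.

1. **Sampling.** We will sample and count all three conditions before bafilomycin, at washout and at the endpoint.
2. **Cytometry.** Harvested adherent cells will be fixed in 70% ethanol and stained with propidium iodide and RNase. We will acquire at least 10,000 events on a logarithmic DNA scale, excluding doublets while retaining giant cells.
3. **Gating.** Histograms will be aligned on the untreated 2C peak and share identical 2C, 4C, 8C and 16C gates.
4. **Ploidy outcomes.** We will divide cells above 4C by all intact singlets, then multiply by the dish count. Both values will be reported, since delayed diploid regrowth can raise the fraction without adding polyploid cells.
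5. **Arrest outcome.** Parallel wells will receive EdU for 24 hours. We will score EdU-negative cells whose area and p21 both exceed the untreated 95th percentiles. This outcome takes precedence if polyploidy is uncommon.
6. **Supporting outcomes.** Secreted IL-8 and VEGF will be expressed per cell. We will also measure death, which can accompany raised IL-8.

SA-β-gal will be tabulated separately and should broadly agree with our score in the vehicle arm. An isolated fall after bafilomycin will be reported as suspected assay interference.

Support for this approach comes mainly from one colon cancer line, so the vehicle comparison is needed to validate it in MCF-7. DNA content is only a proxy, and some polyploid cells produce progeny. We will monitor regrowth before describing any arrest as permanent.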